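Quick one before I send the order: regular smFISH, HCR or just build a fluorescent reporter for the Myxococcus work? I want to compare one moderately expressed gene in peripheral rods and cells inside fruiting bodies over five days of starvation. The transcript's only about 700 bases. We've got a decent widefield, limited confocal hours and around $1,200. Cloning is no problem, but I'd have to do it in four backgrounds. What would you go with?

I'd go with HCR. A 700-base transcript fits roughly 10 to 13 split-initiator pairs, usually enough at moderate expression, and amplification helps against fruiting body autofluorescence. One set also covers all four backgrounds. Probes, one far-red amplifier and buffers should fit within $1,200, but have the supplier confirm the price and how many pairs survive the high GC content.

- Regular smFISH is better for absolute counts, but you'd get perhaps 20 to 25 usable probes, which is marginal inside aggregates.
- A reporter wins for live imaging, but means four constructions, and lingering protein can hide falling expression over five days.

Pilot on vegetative cells and day-five fruiting bodies first, because myxospore coats can exclude probes and mimic low expression. Fix in 4% formaldehyde for 30 minutes, permeabilize in 70% ethanol and try lysozyme at 1 to 10 mg/mL. Add an HCR-compatible 16S probe to the order to check access, and run hairpin-only controls, plus a deletion strain if you have one. If mature spores stay impermeable, switch to the reporter.

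For the time course, rinse off peripheral rods, disperse the fixed fruiting bodies separately and compare background-subtracted intensity per cell on the widefield, keeping amplification time constant. Save your confocal hours for a few intact fruiting bodies.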